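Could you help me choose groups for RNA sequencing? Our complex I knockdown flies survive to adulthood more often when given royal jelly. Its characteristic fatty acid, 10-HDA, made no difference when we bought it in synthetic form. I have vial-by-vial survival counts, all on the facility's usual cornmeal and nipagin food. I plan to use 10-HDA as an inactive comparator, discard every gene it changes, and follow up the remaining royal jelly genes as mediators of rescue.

A gene list made that way could exclude the very genes you want, because 10-HDA has not yet been shown to be inactive. Nipagin can injure mitochondria. In your knockdown, that stress plus slight toxicity from the synthetic preparation might hide a real benefit, even while royal jelly works. Such masking is known from just one fly mutant, but checking costs far less than sequencing.

First, cook fresh food with and without nipagin. On each, rear knockdown and healthy larvae with no supplement, 10-HDA or royal jelly, keeping your present dosing. Allow at least five vials of 25 first instars per combination. Watch for microbes and for extra deaths among supplemented healthy flies.

Next, calculate how much 10-HDA raises survival over the unsupplemented group on each food. Subtract the gain with nipagin from the gain without it, and calculate an interval using vials as replicates.

If rescue emerges, sequence all three diets without nipagin and prioritize responses the two supplements share. If it does not, check purity, dose and uptake before adopting your comparator.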